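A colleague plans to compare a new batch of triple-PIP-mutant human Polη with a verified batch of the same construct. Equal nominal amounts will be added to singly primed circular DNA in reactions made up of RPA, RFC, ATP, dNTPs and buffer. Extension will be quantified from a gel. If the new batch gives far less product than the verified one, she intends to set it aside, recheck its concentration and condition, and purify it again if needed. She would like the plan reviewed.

The plan is sound. There is a situation in which low extension by this mutant should not count against it: when loaded PCNA or Ub-PCNA is present, it extends less than in its own no-clamp reaction. Her reactions contain no PCNA of either kind, so inhibition by the clamp cannot account for a shortfall. Both batches also carry the same mutations. She is comparing basal activity, and a large deficit is a proper reason to suspect the preparation.

She should proceed in the usual order.

First, she should dilute both batches freshly and assay them together from one master mix at 0.25, 0.5 and 1 nM. Matching the amount of storage buffer carried into each reaction keeps the comparison fair.

Second, she should confirm that the verified batch gives its customary, clearly measurable signal. If both batches are weak, the shared reagents need attention before either is judged.

Third, she should compare extension at each matched concentration. What counts as too weak should come from the spread among her own replicates of verified material.

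Fourth, if the deficit persists, she should remeasure protein concentration and examine both batches on a protein gel for degradation and contaminants. She should also review the labels, construct and storage history. Weak extension alone does not reveal which of these, if any, is responsible.

Fifth, she should correct any concentration error and retest. If the batch is still far weaker, she should make a new one.

Once a batch has normal basal activity, she can test its clamp response beside wild type, expecting wild type to rise and the mutant to fall. That later test cannot excuse a failure in this one. I approve the plan as written, including setting aside a batch that stays weak.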